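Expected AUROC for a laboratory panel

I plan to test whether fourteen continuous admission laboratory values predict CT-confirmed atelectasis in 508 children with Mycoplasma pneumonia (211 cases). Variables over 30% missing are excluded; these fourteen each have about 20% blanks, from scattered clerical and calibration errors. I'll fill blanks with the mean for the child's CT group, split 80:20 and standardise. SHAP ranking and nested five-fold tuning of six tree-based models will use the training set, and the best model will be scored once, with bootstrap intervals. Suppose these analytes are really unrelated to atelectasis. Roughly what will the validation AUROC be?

With unrelated analytes, an honest validation AUROC would be about 0.5. Here, however, cases and controls differ in something besides their biology: their blanks are filled with different numbers, chosen using the CT result. Because this precedes the split, the same numbers appear in training and validation.

The effect might seem to cancel, since missingness is random and the true means are equal. But the sample means will differ by chance, by roughly 0.1 standard deviation. Each variable therefore acquires two spikes of identical values, holding about 34 training cases and 48 training controls respectively. Trees can isolate these spikes with a few splits, however small the separation, and standardisation preserves them.

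The leak reaches almost everyone. With independent blanks, the chance of having at least one is 1 − 0.8¹⁴, or about 96%. Nested tuning and SHAP will reward the leak, and the bootstrap will merely put an interval around it.

The validation AUROC should therefore be roughly 0.9 to 1.0, despite no real association, or somewhat lower if SHAP selection retains only a few variables. The remedy is to split first and impute without the outcome, fitting the imputer within each training fold. The AUROC should then return to about 0.5, give or take roughly 0.11 for 102 validation children.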